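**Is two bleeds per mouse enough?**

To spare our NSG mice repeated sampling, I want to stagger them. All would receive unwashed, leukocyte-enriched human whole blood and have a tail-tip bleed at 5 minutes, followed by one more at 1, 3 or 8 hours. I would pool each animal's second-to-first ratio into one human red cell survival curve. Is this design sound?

**Best answer:** No, because every ratio rests on a reading that may be temporarily low. With that product, frequencies can increase over 2–4 hours, perhaps through release of sequestered cells or undercounting at the start. Staggering leaves the same denominator in place.

A workable alternative is leukoreduced packed red cells, which fall without rebounding. Even these suffer losses before 5 minutes, so your ratios will describe relative survival only. Switch products, give a small cohort extra bleeds at 2 and 30 minutes, and plot the raw frequencies next to the pooled ratios.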